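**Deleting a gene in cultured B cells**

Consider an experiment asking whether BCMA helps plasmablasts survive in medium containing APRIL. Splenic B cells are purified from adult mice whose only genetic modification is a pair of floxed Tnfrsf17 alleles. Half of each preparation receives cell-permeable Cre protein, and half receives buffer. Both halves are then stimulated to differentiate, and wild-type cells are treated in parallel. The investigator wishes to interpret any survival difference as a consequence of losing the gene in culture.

Developmental history matters when an animal inherits Cre. Although adult BCMA reporters mark only antibody-secreting cells, the gene is briefly active in 4- to 8-cell embryos, and constitutive BCMA-Cre labels the body throughout. Such drivers require expression checks at every stage through early post-implantation.

These donors carry no Cre, so recombination begins in the dish and the ordinary interpretation holds. Confirm excision by PCR, count viable plasmablasts, and calculate the Cre-to-buffer ratio for each donor. Compare those ratios with the wild-type ratios to account for toxicity from the protein treatment.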